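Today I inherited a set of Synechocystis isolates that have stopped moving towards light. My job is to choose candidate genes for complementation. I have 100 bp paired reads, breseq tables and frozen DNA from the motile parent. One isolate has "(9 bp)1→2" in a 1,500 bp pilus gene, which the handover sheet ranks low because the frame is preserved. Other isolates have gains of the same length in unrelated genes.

Why would nine bases keep doubling at unrelated sites? Synechocystis carries insertion sequences, and a recurring length suggests the target duplication that an element makes on arrival. The breseq table may show only that repeat, with no mobile-element label. I will move the pilus gene up my list as probably interrupted.

First I will compare the length with the known target duplications of this strain's elements. Then I will display soft-clipped bases and mates. If the two flanks run into opposite element ends, I have an insertion. If single reads pass through flank, repeat, repeat and flank, the handover sheet has the structure right.

Before building a complementation construct, I will amplify the locus from mutant and parent with unique outside primers and enough extension time for several kilobases. Nine bases would hardly move the band, whereas a 1,000 bp element would add 1,009 bp. Sequencing both ends will give its identity and orientation.

This reporting behaviour is documented only narrowly, and my breseq version may differ, so unchecked sites stay marked as inferred.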